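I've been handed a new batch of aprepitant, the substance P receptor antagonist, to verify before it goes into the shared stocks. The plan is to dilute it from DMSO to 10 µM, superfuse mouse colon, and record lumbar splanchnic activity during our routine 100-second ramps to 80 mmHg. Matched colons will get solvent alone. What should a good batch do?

I would be judging a blocker by whether a response shrinks, without knowing that this response draws on what it blocks. Some parts of a system carry weight only when the work gets heavy. I remember that depleting the export protein SEC23A hardly slows cells with little cargo to ship, but does slow those with a lot, probably because its relative SEC23B manages the smaller job alone.

The routine ramp looks like my small job, even though it reaches a painful pressure. I don't need to assume a backup protein here, only that the receptor has little to do. Brief ramps evoke no detectable substance P component, probably because little is released in time. A good batch should therefore look just like a dead one, and I might throw it out.

To tell them apart I need prolonged, high-pressure distension. I'll set 1 mL/h and time a pilot, aiming for about ten minutes to reach 120 mmHg. Each colon will get two reference ramps to 40 mmHg, then drug or solvent, then one long ramp, normalised to the second reference. I'll include a trusted batch to confirm that the stimulus recruits the peptide. Good material should lower the integrated response by roughly a third.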